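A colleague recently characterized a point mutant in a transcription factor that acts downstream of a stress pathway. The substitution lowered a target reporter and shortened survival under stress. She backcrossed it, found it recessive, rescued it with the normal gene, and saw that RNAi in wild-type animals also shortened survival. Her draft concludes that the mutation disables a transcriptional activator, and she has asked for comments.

That conclusion could have both the allele's class and the protein's default activity backward. Some factors repress until signaling makes them activate. A version locked in repression can be masked by a normal copy, and it impairs survival just as depletion does, since neither permits induction.

The most important missing experiment is RNAi in the mutant. She should treat both genotypes, include empty vector, confirm depletion, and read the reporter separately from survival. If the reporter recovers, the mutant product was holding it down.

She also needs nulls, ideally two independent ones. A simple loss of function should be no worse than a null. If missense homozygotes and missense/null animals both fare worse than null homozygotes, the product is doing harm.

Claims about the normal protein should rest on those nulls. Loss of endogenous target induction, measured in stressed and unstressed animals, shows a positive role. Restored basal expression when the null is crossed into an upstream pathway null shows repression without signaling.

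Her classification stands if effective knockdown reverts nothing and the allele is never more severe than the null. Meanwhile, the draft should describe the phenotypes and leave the mechanism open.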